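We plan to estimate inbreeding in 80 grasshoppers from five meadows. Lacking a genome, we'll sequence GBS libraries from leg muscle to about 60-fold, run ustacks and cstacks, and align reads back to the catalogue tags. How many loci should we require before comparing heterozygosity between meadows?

Any such target depends on a reference assembled by merging individuals. Merges can drop shared entries or leave one entry in two versions, and collecting more entries won't cure the resulting bias. In plants, cstacks can silently lose most shared tags, particularly deep ones, for reasons still unsettled. Alleles kept as separate references also make heterozygotes look homozygous. I'd suspect both in grasshoppers, leaving you too few loci and understated heterozygosity.

Set your target by bootstrapping loci, but first build a second reference. Pool the consensus sequences, labelled by animal, and recluster them in ustacks with `-m 1 -M 2 -N 4`. Keep tags present in at least 40 animals. Recovering nearly all the shared cstacks tags plus many others would support the suspicion. Then keep one tag from each blastn group with at least 98% identity, and align your reads to those.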